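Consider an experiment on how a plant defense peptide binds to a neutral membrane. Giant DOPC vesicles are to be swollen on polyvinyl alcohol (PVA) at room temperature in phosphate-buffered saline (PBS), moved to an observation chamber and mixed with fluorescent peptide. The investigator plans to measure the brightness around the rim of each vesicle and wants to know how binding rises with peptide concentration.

A rim measurement needs one membrane exposed to the solution, so the decisive step is getting vesicles off the gel singly. Tapping the chamber does this in low-salt Tris, where DOPC forms separate, closed spheres. In PBS, however, DOPC swells into crowded hemispheres attached to the PVA, and tapping dislodges dense clusters whose touching rims cannot be measured separately. Bath sonication is no remedy, since even a few seconds increases defects such as internal tubules and attached debris.

Prepare a lightly loaded film by spreading 5 µl of 1 mg/ml dye-labeled lipid evenly over a circle of dried PVA 22 mm across. Keep it under vacuum for at least two hours, then swell it in 1 ml of PBS for about an hour.

To harvest, hold a pipette tip just above the film and gently draw 200 µl of buffer up and down, without tapping or sonicating. This frees individual vesicles of roughly 10–100 µm. Move them with a cut tip to a chamber coated with beta-casein, and add the peptide there.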